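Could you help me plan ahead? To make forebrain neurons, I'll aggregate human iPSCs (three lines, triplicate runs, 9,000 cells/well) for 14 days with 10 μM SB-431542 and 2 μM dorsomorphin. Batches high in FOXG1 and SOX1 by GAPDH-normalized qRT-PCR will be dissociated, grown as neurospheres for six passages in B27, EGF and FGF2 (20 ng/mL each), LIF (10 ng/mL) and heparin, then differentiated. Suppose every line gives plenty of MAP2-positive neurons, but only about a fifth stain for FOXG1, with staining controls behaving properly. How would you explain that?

MAP2 shows that cells are neurons, whereas FOXG1 reports telencephalic identity. Here that identity is checked at day 14, but the neurons are made six passages later, so the question is what happens in between.

Dual SMAD inhibition yields anterior neuroectoderm largely by default, and nothing in the expansion medium is designed to preserve that identity. Prolonged growth in FGF2 and EGF can shift early progenitors towards more posterior fates, while repeated dissociation selects whichever cells form spheres best. Neurogenic capacity can survive as FOXG1 is lost. As a rough illustration, a FOXG1-negative minority starting at 20% needs only a 1.6-fold advantage per passage to reach 80% after six. That is quite plausible, and a shared medium would explain why all three lines agree.

The starting population could also be mixed. Bulk qRT-PCR can look high against iPSCs when only some cells express FOXG1, and without WNT inhibition some diencephalic or more posterior tissue is likely. This could supply the cells that later take over. As the whole explanation, however, it requires selected batches from every line to be about 80% negative already, which is less likely. Loss of FOXG1 through maturation is a weak alternative, since many telencephalic neurons retain it.

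The likeliest explanation is therefore that forebrain identity was eroded during neurosphere expansion, through respecification, selective outgrowth or both. The product should be treated as regionally mixed neurons, only about a fifth of them demonstrably telencephalic. To locate the loss, count FOXG1-positive cells at day 14 and passages one, three and six, alongside OTX2, EN1, GBX2 and HOXA2 expression, and differentiate early and late cells in parallel. For production, differentiate directly or after minimal passaging, add XAV939 during induction if the starting fraction is low, and repeat the identity check immediately before differentiation.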